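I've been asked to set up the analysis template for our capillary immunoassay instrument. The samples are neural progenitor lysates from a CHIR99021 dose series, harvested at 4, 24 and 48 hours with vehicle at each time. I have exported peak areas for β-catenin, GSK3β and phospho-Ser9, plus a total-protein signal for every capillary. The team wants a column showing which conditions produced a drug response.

Ordinarily I would divide phospho by total kinase and flag samples whose total strayed from vehicle, but that assumes the drug leaves abundance alone. CHIR99021 can bring GSK3β levels down, as a day at 10 µM does in SH-SY5Y. Switching from bands to peaks won't protect me. I could flag real responders and mistake a smaller denominator for added phosphoprotein.

So I need three separate columns, each holding peak area over total protein, divided by the same quantity for time-matched vehicle. My response column will depend on elevated β-catenin with similar loading. I'll note that smaller GSK3β peaks are fine. Ser9 stays descriptive because the inhibitor doesn't rely on it, and any ratio will sit beside its inputs.

For thresholds, I'll request several independent pilot runs with AXIN2 measurements. Confirmed responses must pass, and variation between vehicles must not.

I can't assume progenitors lose GSK3β, particularly by four hours. I'll check each dose and time before counting a loss as support. If every signal sinks together, I'll examine loading and sample quality.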